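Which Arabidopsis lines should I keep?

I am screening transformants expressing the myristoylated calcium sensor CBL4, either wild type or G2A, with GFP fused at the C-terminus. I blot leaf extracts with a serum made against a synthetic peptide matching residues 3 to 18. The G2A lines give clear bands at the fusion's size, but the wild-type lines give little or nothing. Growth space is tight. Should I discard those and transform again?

Keep the plants until you have blotted them with anti-GFP. They may express plenty of CBL4 that your serum cannot see. Myristate can all but abolish recognition by a serum raised against the neighboring unmodified peptide. That is possible even though your peptide starts after the modified glycine, the serum is polyclonal and the gel is denaturing. Your faint bands could represent a small unmyristoylated pool.

Run serial dilutions of wild-type and G2A extracts on duplicate blots, one for each antibody. At exposures in the linear range, calculate serum signal over GFP signal for the full-length fusion. If the wild-type ratio is far below the G2A ratio, the serum is missing protein, and you should choose lines by GFP. If both antibodies show nothing despite good loading and transfer, the line really is a poor expresser.

The evidence for this effect is limited to one serum against another protein. Before attributing a discrepancy to myristate, confirm the modification by tritiated myristate labeling or a 210 Da increase in intact mass.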